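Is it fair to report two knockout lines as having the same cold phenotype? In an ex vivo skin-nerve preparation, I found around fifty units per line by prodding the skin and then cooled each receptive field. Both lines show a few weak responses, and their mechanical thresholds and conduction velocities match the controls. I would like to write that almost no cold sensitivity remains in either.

That wording could understate the remaining sensitivity and hide a real difference. A strongly responding class with ordinary mechanical properties could make up about 6% of fibers (3/n) and never appear among your fifty.

Search again in both lines and controls, using cold. From a 33–35°C baseline, move a small ice cube just above the corium, avoiding contact, then isolate briskly firing units for controlled cooling. Cover at least 100 filaments per knockout with similar effort. Report these separately, keep your prodded sample for percent responders, and confirm any small-count difference pharmacologically.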